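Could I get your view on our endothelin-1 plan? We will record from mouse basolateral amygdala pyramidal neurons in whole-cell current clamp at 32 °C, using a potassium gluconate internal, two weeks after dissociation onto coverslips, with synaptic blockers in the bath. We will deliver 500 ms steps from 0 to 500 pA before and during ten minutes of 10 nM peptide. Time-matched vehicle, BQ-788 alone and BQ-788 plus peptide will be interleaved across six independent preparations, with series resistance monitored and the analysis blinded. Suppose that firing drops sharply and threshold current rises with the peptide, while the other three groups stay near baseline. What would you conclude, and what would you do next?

That pattern would be good evidence that endothelin-1 lowers excitability through ETB receptors in your cultures. Whole-cell dialysis can reduce firing over ten minutes, but it should do so in the vehicle group too. Series resistance monitoring covers deteriorating access, the antagonist-only group argues against an opposing action of BQ-788, and blinded, interleaved recordings across six preparations make a batch or scoring artefact unlikely.

What it would not establish is which cell carries the receptor. Two-week dissociated cultures usually contain astrocytes, which express ETB abundantly and respond strongly to nanomolar endothelin. Synaptic blockers remove fast transmission but leave glia free to release ATP, which becomes adenosine, and other mediators that can open neuronal potassium channels. Bath BQ-788 would block that route just as well as a direct one, so all four groups could look identical under either explanation. I cannot tell which is more likely without knowing your glial content and perfusion, but ten minutes is ample time for an indirect effect.

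Staining for ETB would show where it is present without showing where it acts. Blocking one glial mediator would leave the others untested, while eliminating glia could change neuronal health and baseline firing. Pursuing the responsible channel would not settle the matter either, since both routes could converge on it.

I would run the plan unchanged and conclude that endothelin-1 suppresses firing in cultured amygdala pyramidal neurons in an ETB-dependent manner, leaving the cellular site open. Next, knock down Ednrb only in neurons, using a validated, synapsin-driven microRNA construct with a fluorescent marker, and repeat the recordings against a non-targeting control in sister cultures. Loss of the response would support a direct neuronal action, whereas its persistence despite effective knockdown would point you towards the glia.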